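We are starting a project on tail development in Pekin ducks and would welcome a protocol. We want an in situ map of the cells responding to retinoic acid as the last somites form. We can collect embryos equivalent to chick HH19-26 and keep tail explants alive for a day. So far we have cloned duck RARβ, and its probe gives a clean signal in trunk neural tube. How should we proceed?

First establish which gene reports retinoic acid in the duck tailbud itself. Your trunk signal cannot settle that. In chick, RARβ stains the trunk well but is weak in the late tailbud despite active signalling, which Crabp2 reveals. Using RARβ alone could give you a falsely empty map.

1. Clone duck Crabp2, confirm that it is not Crabp1, and make an antisense probe. In chick, the coding region of roughly 414 bases plus short flanks suffices. Crabp2 uses DR1/DR2 response elements and RARβ uses DR5, making them a sensible pair to compare, although the elements' role in the discrepancy is unproven.
2. Stain stage-matched embryos for both targets, and for Raldh2 and Cyp26a to find likely sources and sinks.
3. Section in medial sagittal, lateral sagittal and transverse planes. Record mesoderm progenitors, neural chordoneural hinge and the hinge's notochord portion individually.
4. Run the decisive test. Culture matched HH19-22 equivalent tailbuds for 24 hours with vehicle, RAR and RXR antagonists at 5 µM, or the synthesis inhibitor disulfiram at 1-10 µM. These are chick doses, so check tissue health. Include several explants per group, because some may not visibly respond.
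5. Give a parallel group 100 nM all-trans retinoic acid. Staining should increase, but this alone does not show that normal expression needs the signal.
6. Develop all groups together for each probe. Keep only targets whose tailbud staining falls under inhibition, and build your map from those.
7. Compare with chick, where Crabp2 marks mesoderm progenitors at HH19-22, adds the neural hinge and most medial progenitors by HH24, and reaches a few distal notochord cells by HH26.

That progression rests on modest, qualitative evidence, so let your duck controls decide. Species can differ: the mouse tailbud expresses Raldh2 yet appears to make no retinoic acid. Stain intensity will not give you concentration, and even a validated target may miss some responding cells.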